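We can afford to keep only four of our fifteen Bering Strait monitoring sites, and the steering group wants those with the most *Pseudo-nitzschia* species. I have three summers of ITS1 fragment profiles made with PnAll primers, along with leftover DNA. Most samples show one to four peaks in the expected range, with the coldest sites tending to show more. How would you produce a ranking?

Establish which peaks are *Pseudo-nitzschia* first. Your primers perfectly match *Fragilariopsis oceanica*, which is common in cold water and gives an in-range product at 190 bp. That alone can turn one species into two and push your coldest sites up the ranking.

Measure your sizing offset with sequenced products, and keep single-base bins. Score one species each for 142, 147, 168, 178 and 180 bp, and one for 150 and/or 151 bp. Those last sizes are both *P. seriata*, although *P. australis* also runs at 150. A sample containing only the 190 bp peak scores zero.

Rank the sites on these confirmed species, using comparable sampling effort. Then make an upper estimate by adding the unidentified peaks, still leaving out 190 bp. They could be further *Pseudo-nitzschia* or other polar genera.

If both rankings select the same four sites, recommend those after confirming the common peaks by sequencing. If they disagree, use your leftover DNA to identify the peaks responsible. Show the steering group the *F. oceanica* and unidentified signal separately.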